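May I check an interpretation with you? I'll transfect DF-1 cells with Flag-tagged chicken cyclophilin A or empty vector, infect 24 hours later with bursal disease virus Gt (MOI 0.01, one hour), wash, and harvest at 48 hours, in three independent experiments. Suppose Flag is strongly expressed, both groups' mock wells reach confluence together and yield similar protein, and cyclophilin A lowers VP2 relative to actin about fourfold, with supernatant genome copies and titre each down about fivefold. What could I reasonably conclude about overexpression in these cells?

The first alternative to consider is that overexpression simply leaves fewer or sicker cells to make virus. To explain a fivefold fall in yield, that would need to be a substantial loss of cells or of their synthetic capacity. Your mock wells reach confluence together and yield similar protein, which argues against both, and VP2 falls relative to actin, so cell number alone is a poor explanation. The empty vector also controls for exposure to DNA and transfection reagent.

You might also wonder whether transient transfection reaches enough cells to produce such an effect, since strong Flag expression does not tell you the fraction transfected. In a single round of infection, a fivefold reduction confined to expressing cells would require at least 80% of them to be transfected. At an MOI of 0.01 over 48 hours, however, the virus goes through several rounds, and a reduction of roughly 40% per round would compound to about fivefold over three. The size is therefore plausible, although it should not be read as the inhibition within each cell.

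The readouts also support one another. Intracellular VP2, released genomes and infectious titre all fall by similar amounts, which is what reduced overall multiplication would produce. A blotting artifact would not lower the titre, and a defect solely in particle infectivity would tend to lower titre more than genome copies.

You could reasonably conclude that overexpressing Flag-tagged chicken cyclophilin A inhibits multiplication of the Gt strain in DF-1 cells, reducing infectious yield about fivefold at 48 hours relative to empty vector, without evident impairment of cell growth. Which step is affected, and whether endogenous cyclophilin A restricts the virus, are separate questions that your overexpression claim does not depend on.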